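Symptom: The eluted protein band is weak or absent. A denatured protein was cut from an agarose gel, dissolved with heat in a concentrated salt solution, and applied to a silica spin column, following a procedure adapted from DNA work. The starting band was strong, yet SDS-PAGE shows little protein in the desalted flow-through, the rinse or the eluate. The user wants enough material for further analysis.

Likely cause: The protein bound and never came off. Oxidation during melting may crosslink it, although that mechanism is unconfirmed. Improving binding will achieve little when the flow-through is already nearly empty.

Main remedy: Start with a new slice and include about 1% fresh β-mercaptoethanol or DTT before applying heat. Supplying reductant only at elution leaves recovery poor.

Other conditions: Use 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl per volume of gel, for 5 M and 1 M final. Keep the final agarose at or below 0.8%. A pH slightly under 5 gives a modest gain below about 25 kDa. Stop heating once the gel dissolves, load in portions, rinse with absolute ethanol, and elute in 0.1% SDS, 20 mM Tris, pH 8. Plain water or Tris will not release the protein.

Confirmation: The size of the improvement is not well established, so compare known loads melted with and without reductant.

Limits: This remedy is unsuitable for ordinary polyacrylamide, or where activity or disulfide bonds must survive.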